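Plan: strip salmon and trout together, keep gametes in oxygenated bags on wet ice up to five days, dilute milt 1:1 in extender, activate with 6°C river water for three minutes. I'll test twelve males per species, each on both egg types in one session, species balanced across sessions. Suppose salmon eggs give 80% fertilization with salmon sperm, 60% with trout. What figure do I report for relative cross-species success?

Follow a sperm cell from stripping onwards. It sits immotile in potassium-rich seminal fluid, cold and supplied with oxygen, using its reserves slowly. A suitable salmonid extender keeps it quiet through the 1:1 dilution. Only when river water dilutes the potassium does it swim, for roughly half a minute to a minute, so three minutes covers its whole useful life. The egg meanwhile waits in ovarian fluid and starts to lose its receptivity once water reaches it. Provided the bags keep meltwater out and the gametes meet at activation, both are still in the state you want to test.

Five days of waiting could cost that sperm some fertility. However, chilled, oxygenated salmonid gametes generally keep well for several days, and yours are stripped together with species balanced across sessions. A shared proportional decline would cancel in the ratio. To create the entire gap, trout milt would have to lose a quarter of its fertilizing ability relative to salmon milt under identical handling, which is unlikely. Your design would also reveal it, because those same trout males would do poorly on trout eggs in the same session, and the gap would widen with storage time.

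Report relative cross-species fertilization success on salmon eggs as 60/80, or 75% of the conspecific rate. That is a 25% relative reduction, or 20 percentage points, and I would give both raw rates and a confidence interval based on males beside it. The figure applies to trout sperm on salmon eggs without sperm competition. Calculate the reciprocal separately, as salmon sperm on trout eggs divided by trout sperm on trout eggs.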